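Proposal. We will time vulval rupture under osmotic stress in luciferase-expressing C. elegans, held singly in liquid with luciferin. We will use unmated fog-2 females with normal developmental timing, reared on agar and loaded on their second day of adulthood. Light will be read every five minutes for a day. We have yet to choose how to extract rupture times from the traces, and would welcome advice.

Review. Light from offspring won't confuse the recordings, because unmated fog-2 females produce none.

Inferring an injury from brightness calls for asking whether another event could imitate it. In some timing mutants grown in liquid, a steep rise replacing a molting dip can mark failed shedding of the pharyngeal cuticle. Reading that as rupture blames the wrong tissue and overstates immediate death.

That alternative requires a molt, however. Your animals are developmentally normal adults that shed their last cuticle well before loading, so no dip is due and no shedding remains to fail.

Use the usual reading. Bursting increases the signal, so take the onset of an abrupt, steep rise above each animal's own baseline as its rupture time. Apply one threshold to stressed and control wells, and treat animals without a rise as unruptured at the end of recording.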